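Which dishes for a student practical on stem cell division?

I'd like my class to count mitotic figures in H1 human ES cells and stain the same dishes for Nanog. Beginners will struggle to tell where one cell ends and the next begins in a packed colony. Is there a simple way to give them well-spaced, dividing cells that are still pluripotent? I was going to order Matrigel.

Best answer: Use untreated polystyrene dishes. Put down about 10,000 dissociated cells/cm² in fibroblast-conditioned medium and leave 10 µM Y-27632 in at every feed. You might expect floating clumps, but H1 cells stick, divide mostly as scattered cells and keep Nanog. The inhibitor loosens junctions, which may be part of why they stay apart. Matrigel would still give you colonies at that concentration, and people who use mTeSR find that nothing much sticks without a coating. Stay with conditioned medium, and trypsinise every 3–4 days until the class.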